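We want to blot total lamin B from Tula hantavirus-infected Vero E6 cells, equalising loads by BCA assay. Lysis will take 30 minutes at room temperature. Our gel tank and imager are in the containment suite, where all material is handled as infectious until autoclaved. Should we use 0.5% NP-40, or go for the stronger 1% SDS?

Detergent interference with protein measurement is the usual concern, but BCA tolerates both at these concentrations. Choosing by strength does recall another trap, which is expecting something destructive in isolation to be equally destructive in a mixture. Bile can wreck oxygen-starved gut cell cultures, for instance, yet unaccountably spare them when bacteria are present. Likewise, unheated SDS is potent against free hantavirus but leaves infected cells infectious, whereas NP-40 leaves no detectable virus.

That matters when someone relies on lysis for inactivation. Your lysates may well remain infectious, but they stay contained and are handled accordingly, so extraction alone decides the question. NP-40 leaves much of the nuclear lamina insoluble. Use 1% SDS and blot as usual.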